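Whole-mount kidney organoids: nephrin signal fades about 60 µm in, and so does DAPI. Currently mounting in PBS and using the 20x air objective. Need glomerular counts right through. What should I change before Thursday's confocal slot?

Clear them. DAPI fading alongside nephrin points to light scattering, so your existing staining is probably fine.

By Wednesday, dehydrate through 50%, 70% and twice 100% dry ethanol, 30 to 60 minutes each, then leave in ethyl cinnamate overnight. Mount in it using glass and a solvent-resistant spacer, as it attacks some plastics. To preserve fluorescent proteins, use 60% glycerol with 2.5 M fructose overnight instead.

Borrow a 20x multi-immersion objective with enough working distance, or use 10x air, which should resolve glomeruli. Take 2 to 3 µm steps, ramp laser power with depth and count in 3D.

Try one organoid today. If deep DAPI returns without nephrin, suspect antibody penetration and restain for 48 hours per antibody with 0.5% Triton, or count from serial sections.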